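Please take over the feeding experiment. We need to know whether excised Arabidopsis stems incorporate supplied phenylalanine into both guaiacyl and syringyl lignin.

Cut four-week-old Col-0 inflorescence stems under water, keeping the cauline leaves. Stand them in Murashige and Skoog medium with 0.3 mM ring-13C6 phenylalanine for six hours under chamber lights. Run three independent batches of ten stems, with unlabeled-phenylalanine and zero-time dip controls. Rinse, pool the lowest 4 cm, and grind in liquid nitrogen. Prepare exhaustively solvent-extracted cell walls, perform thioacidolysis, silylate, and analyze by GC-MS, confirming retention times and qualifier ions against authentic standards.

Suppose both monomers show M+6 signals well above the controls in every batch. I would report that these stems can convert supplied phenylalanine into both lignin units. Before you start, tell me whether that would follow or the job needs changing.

The proposed claim is qualitative, so it depends on whether the M+6 signals identify supplied carbon in lignin. Phenylalanine retains all six ring carbons through deamination, hydroxylation and methylation, so both units should carry the full label. The main silylated thioacidolysis fragments also retain the ring, moving from m/z 269 to 275 for guaiacyl and from 299 to 305 for syringyl. Natural isotopes, including those of silicon, contribute little six mass units higher, and the unlabeled feeding control shares both that contribution and any coeluting plant material.

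Carryover deserves closer attention because the zero-time dip does not contain the labeled metabolites that accumulate over six hours. However, exhaustive extraction should remove free monolignols, their glucosides and small oligomers. Moreover, the diagnostic trithioethyl monomers arise from cleavage of β-O-4 ether structures, so residual phenylalanine or labeled wall protein would not generate them. Authentic standards and qualifier ions further secure their identity.

Guaiacyl and syringyl units differ in release efficiency, deposition timing and dilution by existing lignin. These differences would complicate a comparison of synthesis rates, but each monomer is being judged against its own controls. Young stems might incorporate little label into syringyl units, yet the supposed result already shows enough to detect. Excision and feeding could alter flux or induce wound lignin near the cut, which would matter for a claim about intact plants. The statement concerns only what these excised stems can do. Microbes are also an implausible source of wall-bound, ether-linked units of both types within six hours.

The experiment should go ahead as planned. If both monomers show M+6 signals well above the controls in every batch, it would follow with high confidence that these stems can convert supplied phenylalanine into both guaiacyl and syringyl lignin. The risk that background or soluble carryover would mimic that result is small, and the proposed wording stays within what the measurements can support.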